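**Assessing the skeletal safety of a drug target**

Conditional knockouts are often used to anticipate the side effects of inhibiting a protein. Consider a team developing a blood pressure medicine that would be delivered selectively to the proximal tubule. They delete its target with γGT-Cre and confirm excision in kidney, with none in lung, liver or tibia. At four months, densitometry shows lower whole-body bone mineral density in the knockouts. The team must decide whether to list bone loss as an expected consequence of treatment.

The scan includes the vertebral column, yet the only bone genotyped came from a leg. Vertebrae develop from somites and limb bones from lateral plate mesoderm, and γGT-Cre can delete in spine while sparing long bone. A resulting birth defect would say little about a kidney-directed medicine given to adults.

First assay excision in lumbosacral spine from several knockouts, separating bone from cord where possible. Run kidney and tibia alongside, with muscle as a germline check. Record curled tails from birth, X-ray every spine for wedging and fusion, and tabulate both by genotype. Such deformities can push projected density up or down.

Next, report limb and spinal density separately. When the spine shows deletion, base the safety judgment on excision-negative limbs together with mineral and hormone measurements. Confirm with adult-induced tubular deletion. A defect that vanishes despite similar renal impairment probably had a developmental or extrarenal source.

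The link between spinal deletion and deformity is inferred from sparse evidence. Reporter mapping and expression staining will show whether the recombined cells express the target at all.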